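A spreading lesion on a resistant canola seedling seems to say that the blackleg fungus has beaten the plant's resistance gene. Yet some plant lines weaken that gene's effect, for unknown reasons, and the same fungus is stopped by the same gene in another line.

Hamster cells, used as blanks for particles aimed at a human receptor, can admit a few particles by a specific route, probably their own version of the receptor. That signal gets written off as nonspecific. In both cases, a stock chosen for one gene brings along thousands that nobody examined.

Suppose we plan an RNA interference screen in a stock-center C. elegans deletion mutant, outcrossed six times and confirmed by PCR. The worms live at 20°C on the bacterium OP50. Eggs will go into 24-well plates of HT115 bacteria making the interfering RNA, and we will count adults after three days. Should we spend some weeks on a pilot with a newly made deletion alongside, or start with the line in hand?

This stock, too, is trusted on the strength of one gene, and it is about to meet conditions in which it was never inspected. The deletion corresponds to the resistance gene, and the remaining genome to the canola line. If something there slows growth on the new food, we will find no adults and blame the deletion or the knockdowns.

Such mutations exist, though nobody knows how commonly. Worms lacking the copper importer chca-1 look almost normal on OP50, but take about twice as long to develop on HT115 without any interference. Six outcrosses leave a mutation five map units away in place about three times in four.

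So run the pilot. Put bleached eggs from the outcrossed line, wild type and a fresh CRISPR deletion on both OP50 and empty-vector HT115, and follow development for at least five days. Keep the HT115 pure, since even 1% OP50 can mask the defect. Use the old line only if it matches the new allele there.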